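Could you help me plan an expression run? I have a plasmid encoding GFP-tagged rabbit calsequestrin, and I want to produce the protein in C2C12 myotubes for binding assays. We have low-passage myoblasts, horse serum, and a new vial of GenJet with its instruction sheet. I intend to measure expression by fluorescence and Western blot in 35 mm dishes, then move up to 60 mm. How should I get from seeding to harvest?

Transfect the myoblasts while they are attached and nearly confluent, and start differentiation that same day. This matters more than any other choice. The manufacturer recommends treating trypsinized cells in suspension, but many then stay rounded, leaving a few small, dim myotubes. Stress from detachment and concentrated polymer may be responsible, although that is unproven. Plating extra cells will not rescue fusion, and transfecting mature myotubes also fails.

1. Seed 300,000 myoblasts per 35 mm dish. Allow roughly 36 hours to reach about 95% confluence.
2. Combine 2 µg plasmid and 8 µL GenJet in 200 µL serum-free DMEM. Leave this for 15 minutes at room temperature.
3. Replace the culture medium with a separate 200 µL of serum-free DMEM, then add the complexes dropwise. This covers the cells without diluting the complexes while they form.
4. Incubate for 20 minutes at 37°C. Doubling the time or dose is unlikely to help.
5. Add 2 mL warm growth medium and incubate for 3.5 hours.
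6. Rinse with PBS. Add 2 mL DMEM containing 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
7. Feed daily and plan to harvest on day 7. Waiting much longer risks detachment.

Look for elongated myotubes in brightfield. Photograph five random fields at fixed fluorescence settings, compare dishes by fluorescent area multiplied by total intensity, and confirm the protein by Western blot.

For 60 mm dishes, seed 600,000 cells and multiply the DNA and all volumes by 2.5.

Support for this procedure is limited to one tagged myosin fragment, so run a calsequestrin time course before fixing your harvest day. The 3.5-hour wait is workable, but may not be the best interval.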